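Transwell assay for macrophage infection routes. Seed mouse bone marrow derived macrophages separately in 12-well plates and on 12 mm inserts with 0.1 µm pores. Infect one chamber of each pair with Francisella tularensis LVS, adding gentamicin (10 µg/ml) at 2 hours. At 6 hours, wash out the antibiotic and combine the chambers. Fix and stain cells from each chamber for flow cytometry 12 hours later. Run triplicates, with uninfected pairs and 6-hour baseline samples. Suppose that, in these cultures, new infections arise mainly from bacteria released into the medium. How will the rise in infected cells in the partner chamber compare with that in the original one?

Your cytometer will report macrophages carrying bacterial stain, so a real rise in the partner chamber requires bacteria to leave a cell, survive in the medium and cross the membrane. Washing out the gentamicin should allow survival, and any residue would affect both chambers. Crossing is the difficult step.

Francisella is small, but it is still roughly 0.2 µm or more across and up to about a micrometre long. Your pores are 0.1 µm, finer than an ordinary sterilising filter. For the partner chamber to keep pace, a substantial share of released bacteria would have to pass through holes half their width or less, with no pressure driving them. Essentially none will. The insert therefore blocks free bacteria as well as cell contact.

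Shed lipopolysaccharide or small vesicles could cross and give some antibody staining in partner cells. I would expect at most a dim shift, unlike cells containing replicating bacteria, and it would not show that infection had crossed. Now imagine that spread through the medium did not occur at all and every new infection needed contact. You would see a rise in the original chamber and a flat partner chamber, exactly as you would with free bacteria trapped on their own side.

So expect infected cells to increase in the original chamber while the partner stays near its baseline and the uninfected controls, even though spread is mainly through the medium. That would look misleadingly like contact dependence. Use pores that pass the bacteria, around 1 to 3 µm, checking that macrophages do not migrate through at the larger size, and put the infected cells on top so that settling helps. Confirm passage by adding free bacteria above a cell-free insert and plating the lower medium. Even then, dilution and distance will make the partner lag somewhat.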